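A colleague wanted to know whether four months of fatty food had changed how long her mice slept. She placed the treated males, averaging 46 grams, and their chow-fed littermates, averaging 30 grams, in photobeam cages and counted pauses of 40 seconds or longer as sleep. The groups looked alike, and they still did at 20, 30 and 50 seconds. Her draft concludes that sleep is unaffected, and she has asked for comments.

The 16-gram weight gap is what matters here. In mice fattened by diet, photobeam scoring can wipe out a sleep increase that EEG detects, typically an hour or two daily. All four of her cutoffs share this weakness, so their agreement cannot support her conclusion. Diet may also move sleep without moving activity in step. She should present counts per mouse as locomotor activity, split by light phase and into two-hour bins, and state that they leave sleep unresolved. Answering her original question requires EEG/EMG in both groups.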